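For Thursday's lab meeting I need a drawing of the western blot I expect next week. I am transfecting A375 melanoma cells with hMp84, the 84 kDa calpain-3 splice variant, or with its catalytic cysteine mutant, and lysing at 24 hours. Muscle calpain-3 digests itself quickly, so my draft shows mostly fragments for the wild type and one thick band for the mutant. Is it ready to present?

Redraw the lanes to look much alike. Give both a substantial 84 kDa band of comparable strength and matching fragments, including a major one near 60 kDa. Make the mutant's fragments equal or somewhat lighter.

The mutation removes only self-cleavage. Other proteases may still cut the protein, and this variant in melanoma cells need not autolyze as the muscle isoform does. Expect the clearer difference in the dish, where essentially only the wild type causes cell loss. The evidence is limited and qualitative, so confirm the drawing with side-by-side replicate lanes.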